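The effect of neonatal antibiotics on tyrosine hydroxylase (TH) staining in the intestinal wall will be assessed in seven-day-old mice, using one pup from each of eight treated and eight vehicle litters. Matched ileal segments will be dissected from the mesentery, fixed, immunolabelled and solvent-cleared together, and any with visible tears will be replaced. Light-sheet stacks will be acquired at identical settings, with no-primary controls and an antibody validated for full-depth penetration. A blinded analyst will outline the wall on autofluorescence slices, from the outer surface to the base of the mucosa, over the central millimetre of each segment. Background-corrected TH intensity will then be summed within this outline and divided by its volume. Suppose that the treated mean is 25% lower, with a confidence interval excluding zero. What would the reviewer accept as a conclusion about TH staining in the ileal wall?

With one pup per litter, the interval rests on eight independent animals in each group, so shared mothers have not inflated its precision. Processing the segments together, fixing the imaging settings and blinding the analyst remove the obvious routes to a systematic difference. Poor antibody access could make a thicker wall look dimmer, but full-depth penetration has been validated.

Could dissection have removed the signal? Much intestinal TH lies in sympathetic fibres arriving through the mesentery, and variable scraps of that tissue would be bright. Pulling the mesentery away also puts the outer wall at risk. Limited experimental evidence from cleared gut points to something that I could not read from this protocol: the outer muscle can peel off with the myenteric plexus, leave no visible tear, and barely show in slices. Exposed submucosa then passes for the outer surface. Incoming nerve bundles can also lie close enough to fall inside an autofluorescence outline.

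The first fault would probably lower the mean and the second would raise it, by amounts that are not established. A few unevenly affected segments could matter among eight, and I cannot assume that treated tissue withstands dissection equally well.

I would ask for blinded 3D surface reconstructions of the existing stacks in both channels, inspected from every side. The analyst should retain only wall with intact muscle and both plexuses, cut out bundles traced from outside, and recalculate, comparing the excluded fraction between groups. Until then, I would accept only that the outlined regions were dimmer. If the difference persists, I would accept reduced TH staining per volume of ileal wall, which would still not establish nerve loss.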